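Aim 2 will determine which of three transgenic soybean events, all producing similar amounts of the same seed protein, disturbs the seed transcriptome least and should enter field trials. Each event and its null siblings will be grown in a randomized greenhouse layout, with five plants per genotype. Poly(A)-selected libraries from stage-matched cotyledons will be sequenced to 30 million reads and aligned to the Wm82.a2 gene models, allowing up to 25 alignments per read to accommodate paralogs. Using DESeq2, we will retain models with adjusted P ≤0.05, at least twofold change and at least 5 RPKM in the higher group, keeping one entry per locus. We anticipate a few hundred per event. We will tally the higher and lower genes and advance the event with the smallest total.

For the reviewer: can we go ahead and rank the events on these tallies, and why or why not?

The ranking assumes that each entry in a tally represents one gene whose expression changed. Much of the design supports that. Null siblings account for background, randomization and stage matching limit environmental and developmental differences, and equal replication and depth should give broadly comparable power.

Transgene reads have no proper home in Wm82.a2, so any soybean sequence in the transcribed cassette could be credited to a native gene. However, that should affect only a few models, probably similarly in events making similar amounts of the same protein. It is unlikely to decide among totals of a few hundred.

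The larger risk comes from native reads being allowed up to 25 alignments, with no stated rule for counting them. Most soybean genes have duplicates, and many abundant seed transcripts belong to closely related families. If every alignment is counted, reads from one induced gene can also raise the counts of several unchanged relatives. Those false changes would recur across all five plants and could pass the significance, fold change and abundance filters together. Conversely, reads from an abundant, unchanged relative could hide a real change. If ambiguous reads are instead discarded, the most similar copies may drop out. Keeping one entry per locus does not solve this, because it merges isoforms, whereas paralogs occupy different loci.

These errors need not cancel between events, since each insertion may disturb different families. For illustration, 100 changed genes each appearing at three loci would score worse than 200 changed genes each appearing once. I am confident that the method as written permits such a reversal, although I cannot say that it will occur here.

Which sequences could be multiplied most? Ordinary paralogs can be grouped and counted once, but ribosomal DNA is far more repetitive, and its transcripts are so abundant that plenty survive poly(A) selection. If pieces of those repeats have been annotated as genes in Wm82.a2, their counts will follow the rRNA left in each library. One difference in carryover between an event and its siblings could then send them all through the filters in the same direction. Keeping one entry per locus would retain every one, although none would be evidence of a changed messenger RNA. With totals of a few hundred, a block of a few dozen could decide which event goes to the field.

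Given that risk, I would withhold approval until the applicants have searched the gene models for matches to rRNA sequences. They should count those models separately, remove them before normalization and testing, and rank the events on the higher and lower genes that remain. This needs no new plants or sequencing.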